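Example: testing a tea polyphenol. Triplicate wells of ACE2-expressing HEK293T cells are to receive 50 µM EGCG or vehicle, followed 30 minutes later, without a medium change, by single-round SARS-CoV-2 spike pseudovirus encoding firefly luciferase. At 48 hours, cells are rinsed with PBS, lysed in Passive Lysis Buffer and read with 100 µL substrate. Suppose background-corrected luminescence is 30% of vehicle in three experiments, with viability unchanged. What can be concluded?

EGCG at 50 µM reduces pseudovirus infection of these cells by about 70%, without detectable toxicity.

The virus completes only one round, so luminescence tracks successful transduction, and unchanged viability rules out cell loss as the explanation. Could EGCG instead be dimming the reporter? To inhibit the enzyme, it would have to reach the assay at an active concentration. It oxidizes within hours in culture medium, and removing the medium, rinsing, and adding lysis buffer and substrate dilute what remains by roughly a hundredfold or more. That leaves submicromolar amounts at most, far too little to plausibly remove 70% of the light. Suppressed expression is also an unlikely explanation, because most luciferase is made on the second day, long after most of the EGCG has decayed, and a general shutdown of that size should affect cell growth.

EGCG was at its highest concentration when virus met cells, which fits inhibition early in infection. Identifying the step, and whether it is specific to spike, would be the next experiment.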